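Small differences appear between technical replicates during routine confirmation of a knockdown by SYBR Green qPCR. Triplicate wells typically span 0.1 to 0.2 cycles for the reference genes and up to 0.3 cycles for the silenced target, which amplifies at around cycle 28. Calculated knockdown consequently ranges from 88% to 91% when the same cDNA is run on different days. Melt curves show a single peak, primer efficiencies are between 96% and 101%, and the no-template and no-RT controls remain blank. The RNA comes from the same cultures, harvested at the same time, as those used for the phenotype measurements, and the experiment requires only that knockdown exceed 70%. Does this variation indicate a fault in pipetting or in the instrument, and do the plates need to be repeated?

No, this does not indicate a pipetting or instrument fault, and the plates do not need repeating. A span of 0.1 to 0.3 cycles across triplicates is normal for good SYBR Green qPCR and is comfortably inside the usual tolerance of about 0.5 cycles.

The numbers are reassuring for three reasons:

- Slightly more scatter in the silenced target is expected, because fewer template molecules enter each well and random sampling matters more.
- Knockdown of 88% to 91% means that 12% to 9% of the transcript remains. That is a difference of about 0.4 cycles in the final comparison, which is ordinary between runs when several measurements each contribute a little error.
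- The 70% threshold corresponds to a shift of about 1.7 cycles, whereas the measured shift is about 3.1 to 3.5. Even the weakest result clears the requirement by more than 1.3 cycles, far beyond the observed noise.

The single melt peaks, good efficiencies and blank controls cover the usual assay concerns, and using RNA from the phenotyped cultures ties the knockdown directly to the material that matters.

Average the technical wells for each sample, keeping all three, and calculate knockdown against the control run on the same plate. Repeat runs of the same cDNA are also technical replicates, so average those rather than counting them as additional samples. Any error bars or statistics should come from independent cultures and be calculated on the delta Cq values before conversion to percentages.

For future plates, a well is worth investigating if it sits more than about 0.5 cycles from its partners or shows an abnormal amplification or melt curve. Nothing here meets that description, so record the knockdown as approximately 90% and proceed with the phenotype analysis.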